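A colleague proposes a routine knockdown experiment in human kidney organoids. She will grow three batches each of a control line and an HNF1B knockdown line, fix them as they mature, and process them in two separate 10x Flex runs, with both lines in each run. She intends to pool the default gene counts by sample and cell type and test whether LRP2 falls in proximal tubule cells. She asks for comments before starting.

The design is sound, but the gene counts cannot show whether LRP2's probes agree. Flex sums them, and one can account for almost the entire total. That is known in pancreatic organoid cultures with the v1.1.0 human probe set and is worth checking in kidney.

She should pool the raw probe-by-barcode counts by sample and cell type, including cells that should lack LRP2. She should then compare probe totals and each probe's normalized knockdown-to-control fold change. Unequal totals alone do not spoil her comparison, because a constant factor cancels.

She could also drop probes whose mean raw count across all cells is below 20% of the gene's best, average the rest per cell, and normalize. This is workable but has not been shown to beat summing. Her two runs may retain different probes, in which case a shared list is the first thing to try.

I recommend an independent assay if fold changes diverge beyond replicate scatter, weak probes are too sparse, or negative cells show signal clearly above ambient. Failing any of those, she should go ahead with the integer sums.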